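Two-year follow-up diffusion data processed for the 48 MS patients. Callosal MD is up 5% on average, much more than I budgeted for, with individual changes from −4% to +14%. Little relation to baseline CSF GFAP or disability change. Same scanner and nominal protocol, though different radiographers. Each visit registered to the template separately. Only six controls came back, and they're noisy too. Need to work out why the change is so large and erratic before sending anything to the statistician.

My best bet is CSF partial volume from registering each visit separately. The callosum is thin and borders the ventricles, and CSF has about four times its MD, so just 2% more CSF in the region could produce the whole rise. Atrophy would push the average up and registration error would add scatter. Noisy controls also point to measurement, though six can't settle it.

I'll start by overlaying the masks on both visits' native MD maps for the five biggest increases, the biggest decreases and the controls. Then I'll work through the causes in this order.

1. If it's partial volume, change should cluster at the ventricular edge, track ventricular enlargement and shrink when I erode the mask by one voxel. The fix is an unbiased within-person template, registered once to the group template, with median MD taken from the callosal core.
2. If acquisition or processing drifted, MD should also shift in deep white matter far from CSF, possibly stepping at a particular date. I'll compare TE, b-values, voxel size, coil and scanner software in the headers, check phantom records, and plot change by date and radiographer. Both visits need the same pipeline version, and any scanner step needs modelling, which may be impossible if it coincides entirely with visit.
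3. If it's motion or positioning, the extremes should have more movement, outlier slices or different slice angles. I'll reprocess with outlier replacement and set exclusions blind to clinical data.
4. If it's new lesions, increases should be focal and match FLAIR. I'll apply the combined lesion mask from both visits and report normal-appearing tissue separately.

I'll trial the fix on that subset, then rerun everyone, judging success by alignment and control stability rather than the GFAP correlation. If it's still erratic, I'll fall back on skeletonised values or hand-placed genu and splenium regions. A rise that survives may be real, and can go to the statistician with motion, scan dates and ventricular volumes.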